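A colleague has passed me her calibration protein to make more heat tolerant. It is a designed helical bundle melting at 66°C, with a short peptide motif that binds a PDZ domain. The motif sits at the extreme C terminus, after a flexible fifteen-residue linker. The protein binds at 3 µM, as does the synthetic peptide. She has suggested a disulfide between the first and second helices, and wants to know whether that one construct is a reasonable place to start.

My first question is whether the helices control the motif's shape. When a motif is held between helices, their alignment can determine how much protein is ready to bind. A remote disulfide can then shift affinity substantially, and I would compare crosslinks at several locations.

Here the motif hangs from a long flexible linker and binds just as the free peptide does. Tightening the bundle has no way to pull it into a different conformation. This is an ordinary stabilization job, and one construct is a reasonable start.

I will check that her pair has a Cβ separation of about 3.5–4.5 Å and permits χ3 near ±90°. After expression and oxidation, I will confirm that the bond has formed and exclude covalent dimers on a nonreducing gel. Then I will compare melting curves without reductant. Because this is a calibrant, it gets the routine binding check for a new lot, using our existing series around 3 µM. If it passes and tolerates more heat, I will hand it back.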